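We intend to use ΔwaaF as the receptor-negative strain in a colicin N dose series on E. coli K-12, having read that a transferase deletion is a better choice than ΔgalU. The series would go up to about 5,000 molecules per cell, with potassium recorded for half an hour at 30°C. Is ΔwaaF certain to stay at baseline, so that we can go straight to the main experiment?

You have chosen the best starting strain, but it needs a pilot. ΔwaaF gives no toxin-induced efflux with 100 molecules per cell over seven minutes at 37°C, and it is resistant by growth. Your top dose is fifty times that, your run is about four times as long, and your temperature differs, so a flat trace is not guaranteed.

Prepare the parent and ΔwaaF on the same day, in the same buffer and at the same density. Record each with and without your highest dose for the full half hour at 30°C. Compare treated ΔwaaF with untreated ΔwaaF, so that spontaneous leakage isn't counted as a response.

If the mutant does respond, lower the dose or shorten the run and test again. Don't fall back on ΔgalU, which responds almost like wild type even at a low dose. ΔwaaG would need particular checking in a long run, because it is partly sensitive by growth.

Start the main series with ΔwaaF over the range where the parent responds and the mutant matches its untreated cells.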